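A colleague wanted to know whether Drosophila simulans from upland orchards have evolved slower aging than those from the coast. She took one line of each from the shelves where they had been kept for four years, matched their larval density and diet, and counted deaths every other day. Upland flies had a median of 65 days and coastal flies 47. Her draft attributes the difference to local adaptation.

**Review:** Matching the rearing conditions leaves each line's infections in place. Nora virus often persists unnoticed in laboratory flies, and in D. melanogaster it may make the healthier stock seem 30–60% longer-lived. That estimate rests on limited evidence and needs checking in simulans, but 47 days is no proof of health.

She should assay old flies from both lines by RT-qPCR, bleach both sets of embryos, and restore bacteria from cultures, never from untested feces. She should then confirm that the offspring are negative and remeasure survival, testing every cohort for reinfection. Only a remaining gap could support adaptation.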